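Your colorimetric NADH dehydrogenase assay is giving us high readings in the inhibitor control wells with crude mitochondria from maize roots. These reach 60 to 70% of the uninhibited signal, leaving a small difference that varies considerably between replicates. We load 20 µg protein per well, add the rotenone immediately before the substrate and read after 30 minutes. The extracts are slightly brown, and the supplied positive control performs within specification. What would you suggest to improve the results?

The likeliest cause is the alternative NADH dehydrogenases of plant mitochondria. They are insensitive to rotenone and could account for most of your background. Since the positive control passes, the reagents are probably fine.

I would make these changes, in order of priority:

1. Replace NADH with deamino-NADH at the same concentration, typically 100 to 200 µM. Complex I uses it well, whereas the alternative enzymes use it poorly. Freeze and thaw the mitochondria two or three times so that it can reach the enzyme. Adding 1 mM EGTA also helps suppress the calcium-dependent external enzymes.

2. Read every 30 to 60 seconds and use the initial linear slope. By 30 minutes, the uninhibited wells may have plateaued while the inhibited wells catch up. Try 2.5, 5, 10 and 20 µg protein, and choose a loading where rate is proportional to protein.

3. Preincubate with 5 to 10 µM rotenone for five minutes, since adding it at the last moment can give uneven inhibition. Use a fresh dilution and match the solvent in all wells.

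4. Include an extract blank without substrate. The brown colour suggests oxidised phenolics, which absorb light and may accompany compounds that reduce the dye directly. If this blank drifts, wash the mitochondria again, and include 1% PVPP and 0.5% BSA when you next grind tissue. Wash out any ascorbate or cysteine before assaying.

To distinguish these causes on one plate, compare NADH with deamino-NADH, each with and without preincubated rotenone, in triplicate alongside the blanks. A much lower inhibited rate with deamino-NADH points to the alternative enzymes, while colour developing without substrate points to extract interference.

If the background persists, the dye may be accepting electrons at the complex I flavin, upstream of the rotenone site. In that case, purify the mitochondria on Percoll and follow deamino-NADH oxidation directly at 340 nm with 50 to 100 µM decylubiquinone, reporting the rotenone-sensitive rate.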